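Until enough time has passed, slowness and inability look alike. Enzymes that burst bacteria are judged by how they clear a cloudy suspension. An impaired variant may do little for an hour and then clear it, so a short assay calls it dead.

Likewise, some phages, the viruses of bacteria, destroy a culture only after its uninfected control has stopped growing. A screen ending at that point misses them. Both assays close before the slow candidates have acted.

**Exercise**

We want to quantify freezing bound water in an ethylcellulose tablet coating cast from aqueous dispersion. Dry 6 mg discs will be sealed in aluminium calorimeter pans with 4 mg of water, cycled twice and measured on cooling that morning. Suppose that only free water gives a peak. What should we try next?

**Solution**

This negative would also rest on one early observation, which cannot separate delay from absence. Hydration stands where bacterial lysis stood, and the cycling program sets the cutoff. We might wrongly declare the coating unable to hold freezing bound water.

Acrylic latex films treated this way lack that peak and fall roughly 15–50% short in total bound water, probably because water enters slowly. Give them a week's immersion and the peak appears. Ethylcellulose could truly lack it, so check. Soak weighed discs in excess deionized water for seven days before loading, weigh companions daily, and repeat the scan. If the peak is still missing, soak longer before reporting zero.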